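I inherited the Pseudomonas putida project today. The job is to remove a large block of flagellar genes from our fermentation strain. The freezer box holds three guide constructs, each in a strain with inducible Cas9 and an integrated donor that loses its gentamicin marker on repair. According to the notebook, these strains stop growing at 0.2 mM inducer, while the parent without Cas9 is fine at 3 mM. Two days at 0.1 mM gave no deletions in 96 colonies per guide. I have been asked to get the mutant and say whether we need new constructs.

What do those zeros tell me? With 96 colonies, the upper bound is about 3/96, or 3%, and only at 0.1 mM. That dose was picked so the cells could keep growing while making Cas9. I don't need them to grow during induction, though. I need them to cut, repair and recover afterwards. If Cas9 was scarce, usable guides could have looked dead, so I will try a short, strong exposure before cloning anything.

First I need a dose. Five times the arresting level is 1 mM, comfortably below what the parent tolerates. I will bracket it with 0.5 and 2 mM, and keep an uninduced culture and the old treatment as controls.

Next I will grow each strain with selection and no inducer, measuring its doubling time in our medium. I will wash the cells and induce in fresh medium for that one doubling time. Gentamicin has to stay out from here on, or I will kill the repaired cells.

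Then I will wash again, spread dilutions on inducer-free plates and count colonies to estimate survival. I will patch them with and without gentamicin, run PCR on the sensitive ones from outside both homology arms, and sequence the products.

How many patches will that take? For a 95% chance at frequency p, I need about 3/p, so catching a 1% event takes 300. I will keep whichever dose gives the highest confirmed frequency while leaving enough colonies to screen.

I shouldn't promise success. Support for pulsing is thin and comes from another species, which is why I need the controls. It won't help if the promoter is already saturated or repair is the bottleneck, and a guide can simply be bad. If all three still fail, I will review the donor and design new guides, using predicted spacer pairing energy only to break ties.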